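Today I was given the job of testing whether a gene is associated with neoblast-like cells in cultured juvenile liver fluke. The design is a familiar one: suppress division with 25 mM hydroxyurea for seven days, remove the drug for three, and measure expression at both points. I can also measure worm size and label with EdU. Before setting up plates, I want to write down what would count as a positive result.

My instinct is to look for a fall and then a rise, but that assumes the arrest reverses. With this much drug for this long, worms can start growing again while EdU-positive nuclei stay at around a seventh of untreated numbers. Size cannot tell me that the cells are back, and insisting on a rise could lose a real neoblast gene.

I will refresh the unstable drug daily and collect age-matched controls at both points. Each group gets the same final 24-hour EdU pulse. I will measure nanos and argonaute too, then divide each readout by its control.

A positive gene falls with those markers and stays low for as long as they and EdU do. A gene that rises without them probably follows growth or easing stress. I will confirm positives in situ.

Little evidence supports this forecast, and none proves permanent loss, so my own EdU counts come first. I will require rebound only after piloting a treatment that suppresses labelling and then demonstrably lets it return.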